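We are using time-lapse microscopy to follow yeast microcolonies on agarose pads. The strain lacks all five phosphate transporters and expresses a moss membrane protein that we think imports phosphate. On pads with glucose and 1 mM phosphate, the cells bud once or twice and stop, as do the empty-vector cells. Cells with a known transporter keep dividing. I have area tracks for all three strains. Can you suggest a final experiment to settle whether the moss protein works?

Tracks like these arise when cells spend their stored phosphorus and cannot import enough to continue. That can happen with no transport or with a little, and closer imaging may not separate the two. Give the cells 1 mM glycerol-3-phosphate (G3P) to keep them dividing, then ask whether inorganic phosphate (Pi) gives the moss strain an edge.

1. Cast eight kinds of pad, using 0, 0.1, 1 and 10 mM KH₂PO₄, each with and without 1 mM G3P. This pairing matters most. Use phosphate-free yeast nitrogen base with ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8, and match potassium with KCl. Let the mixture cool before adding sterile-filtered G3P.
2. Check that your promoter is active on glucose, and avoid galactose if an inducible PHO84 plasmid remains in the strain.
3. Bring your three strains, plus wild type with empty vector, to an OD₆₀₀ of 1 in selective medium containing 1 mM G3P. Rinse them and leave them without phosphorus for four hours.
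4. Seed them sparsely in separate patches on each pad, and image at 28°C. Also spot matching plates, reading at about three days with G3P and up to six without, in case differences emerge after your movies end.
5. Compare area doubling rates with those of the empty-vector mutant on the same pad, since it will now grow too. Concentrate on the Pi levels that distinguish your controls best. Faster growth only with G3P points to weak transport if the gain depends on Pi. The same gain on G3P alone does not.
6. Follow at least three biological replicates for about 28 hours in liquid with 1 mM of each phosphorus source. Measure total phosphorus per dry mass in washed cells collected at an OD₆₀₀ of 1. Both readouts should exceed the empty vector's.

Support for the supplement comes from few proteins, so let your controls show that it works on pads. Settling the matter takes radiolabeled Pi uptake, and the protein's role in moss needs its own test.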